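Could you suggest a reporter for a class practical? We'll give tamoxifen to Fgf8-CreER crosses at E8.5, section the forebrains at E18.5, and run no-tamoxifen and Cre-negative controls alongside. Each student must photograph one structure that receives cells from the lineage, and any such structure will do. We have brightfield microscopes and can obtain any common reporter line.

Background staining is the usual worry, but your controls will expose that. What caught my eye is that you'll be judging ancestry from a visible marker. Descendants stay hidden if the marker was never activated or is no longer made, so such maps can have false gaps.

ROSA26R lacZ may leave some neurons unstained in this very lineage, though results vary among labs and the reason is unknown. Anyone claiming that a region receives nothing should check Cre timing and efficiency, then compare a neuronal reporter.

Your students, though, each need just one positive structure. Overlooked neurons can shorten their list of choices, but can't make a stained structure a wrong answer. Use ROSA26R alone with ordinary X-gal staining, which suits your microscopes. Have each student choose an area that is blue in the experimental sections and clear in the controls, and report it as receiving cells.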